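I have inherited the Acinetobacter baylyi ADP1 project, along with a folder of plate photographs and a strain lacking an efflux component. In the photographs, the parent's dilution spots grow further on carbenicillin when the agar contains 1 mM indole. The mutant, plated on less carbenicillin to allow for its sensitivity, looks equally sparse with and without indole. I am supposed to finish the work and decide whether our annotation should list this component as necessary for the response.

First I must vary the indole, since 1 mM was only ever shown to suit the parent. Lowering carbenicillin did nothing to check that choice. An efflux mutant might be protected by much less indole, perhaps because the higher dose stresses it. That explanation is unproven, and the qualitative evidence comes largely from Pseudomonas, so I will look in both directions.

I will pour ten plates per strain: 0, 0.1, 0.25, 0.5 and 1 mM indole, each with and without a carbenicillin dose giving comparably strong inhibition. Indole travels as vapour, so I will bag the concentrations apart and count at 24 hours. My score will be the log10 of the surviving fraction with indole minus the log10 of that without, measuring each fraction against its matching carbenicillin-free plate.

Should nothing appear, I will try 0.05 mM, 2 mM if the cells tolerate it, and adjacent drug doses. Any reproducible rescue rules out "necessary". I will use that annotation, with the range stated, only if the tolerated series is flat and restoring the gene restores protection.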